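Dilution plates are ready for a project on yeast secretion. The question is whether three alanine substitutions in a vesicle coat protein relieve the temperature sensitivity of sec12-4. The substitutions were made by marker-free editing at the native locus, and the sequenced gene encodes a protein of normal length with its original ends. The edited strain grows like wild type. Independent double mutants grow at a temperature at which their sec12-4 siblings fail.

The protein's normal length and original ends determine what this comparison measures. Growth reflects everything an allele encodes, so in the sec12-4 background we can write:

Growth change = S + T + J.

Here S comes from the substitutions, T from any tag, and J from their combination. A tagged wild type measures only T, leaving J free to reverse the apparent sign of S. That is why tagged alleles need rebuilding before crossing.

This protein has no tag, so T and J are zero. Compare siblings as usual and report that the substitutions suppress sec12-4.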